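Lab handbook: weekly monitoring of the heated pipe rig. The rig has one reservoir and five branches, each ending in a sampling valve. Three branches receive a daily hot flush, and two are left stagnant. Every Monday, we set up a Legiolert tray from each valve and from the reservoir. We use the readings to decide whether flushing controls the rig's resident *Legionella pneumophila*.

A reading arises when bacterial growth turns wells brown or cloudy, and the well counts are converted to a most probable number (MPN). Other species can cause those changes, filling one valve's trays weekly even while the reservoir's positives are real.

1. Draw a liter per location, so that surplus can be concentrated for qPCR and BCYE plates. Full trays alongside negative plates and sporadic qPCR detections suggest interference.
2. **Keep every tray until randomly chosen large and small positive wells have undergone species-specific PCR.** Sample at BSL-2. This step matters most, because neither controls nor another valve's results identify what grew here.
3. Choose how many to test using 0.05^(1/n), the one-sided 95% lower bound on the true fraction when all n confirm. Five wells support only 55%.
4. If all confirm, record the MPN and n. Otherwise, test the rest and recalculate from confirmed wells, or enter "unquantifiable." Percentage corrections fail because MPN is nonlinear.
5. Streak PCR-negative wells on BCYE and retest colonies to catch missed targets. Identify recurring interferents by 16S sequencing.
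6. Evaluate flushing from confirmed values alone, since a colonized valve can mimic heat resistance.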